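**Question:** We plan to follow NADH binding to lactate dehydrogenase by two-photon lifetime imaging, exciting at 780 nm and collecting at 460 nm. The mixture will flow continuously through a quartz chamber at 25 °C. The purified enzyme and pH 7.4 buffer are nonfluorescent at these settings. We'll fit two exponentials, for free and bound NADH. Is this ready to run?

**Best answer:** Most people would ask about bleaching, but your flow keeps renewing the illuminated liquid.

More important is that you credit a whole detection channel to one molecule. Anything else registering there gets counted too, much as broad background under an NMR peak inflates a metabolite's apparent concentration. In keratinocytes, keratin's roughly 1.5 ns fluorescence passes for bound NADH, especially from 780 nm upward, so those cells call for 720–750 nm excitation, a wavelength sweep and keratin controls.

That error requires a second emitter, however. Your mixture contains no keratin, and its enzyme and buffer are dark, leaving NADH as the source of both components. Run it at 780 nm as planned, include the instrument response in the fit, and assign the fast decay to free NADH and the slow one to bound.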